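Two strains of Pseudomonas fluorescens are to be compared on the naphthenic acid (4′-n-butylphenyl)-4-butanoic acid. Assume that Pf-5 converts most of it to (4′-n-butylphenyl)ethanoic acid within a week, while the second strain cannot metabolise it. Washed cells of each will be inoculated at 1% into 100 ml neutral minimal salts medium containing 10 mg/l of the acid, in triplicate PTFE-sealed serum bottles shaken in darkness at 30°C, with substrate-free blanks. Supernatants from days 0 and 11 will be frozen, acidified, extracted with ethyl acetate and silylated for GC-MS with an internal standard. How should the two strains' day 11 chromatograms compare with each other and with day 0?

I expect one round of beta-oxidation to remove two carbons, taking the acid from mass 220 to 192, or from 292 to 264 as the trimethylsilyl ester. Both should extract well after acidification.

Could the sealed bottles run out of oxygen? Each holds only 1 mg of substrate, about 4.5 μmol, and this conversion needs roughly equimolar oxygen. The medium alone holds over 20 μmol before I count the headspace, so that seems safe.

Could sorption make the inactive strain look active? It would have to remove a sizeable fraction, but the acid is almost entirely ionised at neutral pH, biomass is low and the seals are PTFE. I expect little loss.

I also wonder whether Pf-5 could consume the product by day 11. The shortened side chain cannot undergo another ordinary beta-oxidation round, and nothing given suggests a further pathway, so persistence is likelier.

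At day 0, both strains should show the parent peak and internal standard. At day 11, Pf-5 should show a small or absent parent peak and a major new, earlier-eluting (4′-n-butylphenyl)ethanoic acid peak, absent from the blanks. The second strain should look essentially as it did at day 0, with an unchanged parent-to-standard ratio and no product.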